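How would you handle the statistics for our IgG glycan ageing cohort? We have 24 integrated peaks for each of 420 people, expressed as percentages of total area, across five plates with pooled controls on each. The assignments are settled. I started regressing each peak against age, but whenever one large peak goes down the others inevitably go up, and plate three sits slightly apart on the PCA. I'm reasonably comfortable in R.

I'd analyse log-ratios, which address the constant-sum problem, and include plate as a covariate.

1. Plot age and sex by plate, and colour the pooled controls on your PCA. If plate three's pools shift too, the offset is technical. If only its participants shift, check whether they are older or otherwise different.
2. Replace any nondetects using zCompositions, then take centred log-ratios of your sample-by-peak matrix with `z <- log(x) - rowMeans(log(x))`. Repeat the PCA and flag peaks that are noisy in the pools.
3. Excluding pools, fit `lm(z[, j] ~ age + sex + factor(plate), data = d)` for each peak, adding BMI and smoking if available. Report effects per decade with confidence intervals and Benjamini-Hochberg correction.
4. Check curvature using `splines::ns(age, 3) * sex`, since galactosylation often falls faster around menopause.
5. Refit without plate three to see whether the estimates hold.

Each coefficient describes a peak relative to the geometric mean of all peaks. For easier interpretation, also model logit-transformed derived traits, such as the agalactosylated, sialylated, bisected and fucosylated fractions. Agalactosylation rising with age is a good sanity check.

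ComBat is useful if you need a corrected matrix for clustering, but is unnecessary here. For age prediction, use elastic net in glmnet, holding out whole plates for validation.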